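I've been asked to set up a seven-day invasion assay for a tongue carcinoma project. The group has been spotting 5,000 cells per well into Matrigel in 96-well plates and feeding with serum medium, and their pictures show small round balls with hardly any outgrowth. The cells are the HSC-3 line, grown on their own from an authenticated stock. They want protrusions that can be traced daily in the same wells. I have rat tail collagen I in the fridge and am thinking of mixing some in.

Will the gel last the week? Collagen causes trouble when a densely spotted tumour culture carries its own fibroblasts, which pull on the fibres and can wreck the gel in about five days. For such a culture I would keep to pure Matrigel and encourage invasion through the medium. But these wells hold only an established carcinoma line, so there are no fibroblasts to activate. I'll go ahead with the usual blend, starting with 1 mg/mL neutralised collagen in Matrigel, and trace the outgrowth daily beside wells without collagen.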